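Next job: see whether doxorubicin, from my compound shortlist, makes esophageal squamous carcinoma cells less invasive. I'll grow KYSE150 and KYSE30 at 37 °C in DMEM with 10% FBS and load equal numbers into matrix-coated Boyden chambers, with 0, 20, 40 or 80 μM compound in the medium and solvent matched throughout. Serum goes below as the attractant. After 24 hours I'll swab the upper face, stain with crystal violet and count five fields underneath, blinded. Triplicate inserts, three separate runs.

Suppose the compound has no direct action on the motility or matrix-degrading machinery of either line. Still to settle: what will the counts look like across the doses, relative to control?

The number of cells beneath a Boyden membrane depends on how many remain alive and attached as well as on how readily each invades. The question is therefore whether these doses leave the cells healthy for 24 hours.

Doxorubicin poisons topoisomerase II and intercalates into DNA, typically inhibiting carcinoma cell growth at roughly submicromolar to low micromolar concentrations. Killing takes time, so a 24-hour exposure needs more drug than a longer one, but 20–80 μM is still far into the toxic range. Division should stop, transcription will be heavily suppressed, and many cells will round up, die or detach. With doubling times of roughly a day, arrest alone could reduce counts by up to about half, and death will add substantially to that. Early crossing offers little protection, since penetrating matrix takes hours and the drug reaches both faces of the membrane. Equal loading and matched solvent correct none of this.

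Counts will fall steeply relative to control even without any direct action on invasion. As a rough expectation, a small fraction of control will remain at 20 μM, with very few cells at 40 and 80 μM, so the curve may flatten near zero in both lines. This will look like strong inhibition of invasion but will reflect toxicity. A meaningful test needs doses that preserve about 90% of viable cell number over 24 hours in the same medium, probably tens to a few hundred nanomolar and determined for each line, with invasion normalized to parallel viable counts.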